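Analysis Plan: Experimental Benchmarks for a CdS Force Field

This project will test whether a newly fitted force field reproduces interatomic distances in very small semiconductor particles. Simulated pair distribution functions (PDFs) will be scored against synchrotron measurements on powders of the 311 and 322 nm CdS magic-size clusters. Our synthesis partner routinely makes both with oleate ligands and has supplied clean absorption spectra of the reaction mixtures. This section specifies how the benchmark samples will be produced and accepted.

Benchmark powders will carry phenylacetate ligands from the outset. Purifying the existing oleate material could create ordinary quantum dots, whose longer-range correlations would reward a force field that exaggerates order. Support for phenylacetate is qualitative and other laboratories report mixed outcomes, so every batch must pass the checks below.

1. We will make the cadmium precursor with phenylacetic acid. Starting conditions, borrowed from the oleate synthesis, are 4:1 cadmium to elemental sulfur, 30 mmol/kg sulfur in octadecene, and 20 minutes at 180 °C under nitrogen. We will adjust for solubility and reactivity, ending the heating before dots nucleate.

2. Portions will be incubated until their absorbance levels off. The oleate guide is about 20 hours, at 4 °C for the 311 nm isomer or 60 °C for the 322 nm isomer.

3. On aliquots, we will try three volumes of isopropanol per volume of toluene and also an aprotic antisolvent, since alcohols can favor the 311 nm form. Spectra will be taken before washing, after each wash and after drying. Acceptance requires an unmoved peak about 10 nm wide and no added absorption to its red side. We will adopt the fewest washes that clear free ligand.

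4. Each isomer will have its own temperature schedule for drying, shipping and measurement. Even dry material can shift from 322 to 311 nm at 15 °C and return at 50 °C, so a shared cold box could spoil one benchmark. We will time conversion in our own material, dry rapidly under vacuum and measure well before appreciable change.

5. Absorption will be remeasured after scattering. Both PDFs should show peaks near 2.46 and 4.15 Å and differ chiefly at 5–17 Å, with the feature near 8 Å split only for the 322 nm isomer. Datasets with sharp correlations beyond 10–20 Å will be withheld from scoring as likely to contain dots.

The report will note that matching absorption suggests, without proving, that both ligands give the same core.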